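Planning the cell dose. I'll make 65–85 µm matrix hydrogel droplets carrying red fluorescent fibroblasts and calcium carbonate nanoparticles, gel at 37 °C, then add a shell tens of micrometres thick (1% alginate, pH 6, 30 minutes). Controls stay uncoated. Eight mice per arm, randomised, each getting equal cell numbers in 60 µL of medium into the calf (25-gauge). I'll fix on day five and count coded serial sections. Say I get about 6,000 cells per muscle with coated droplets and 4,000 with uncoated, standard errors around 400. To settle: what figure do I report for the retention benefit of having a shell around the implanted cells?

The needle could strip the shells, so that the coated arm was no longer coated on arrival. However, a standard 25-gauge bore is about 260 µm, against roughly 110–180 µm for coated droplets. Small, deformable gels injected gently in thin medium should mostly pass intact, and occasional damage would tend to shrink the benefit.

The coating bath also does more than supply alginate. At pH 6 it dissolves carbonate, exposing cells to mild acidity and calcium that the controls do not receive. To explain the result, that half hour would have to raise day-five numbers by half independently of the shell. This is unlikely, because dissolving carbonate buffers the core, alginate binds much of the released calcium, and fibroblasts generally recover from brief mild acidity. Carbonate remaining in the controls is sparingly soluble and well tolerated at tissue pH.

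With equal doses, the counts can be compared directly. The difference is 2,000 cells, with a standard error of about 570.

The figure to report is about 1.5-fold, or 50% more cells retained at day five with coated droplets, with a rough 95% confidence interval of 1.2 to 1.9-fold. This equals 2,000 extra cells per muscle, with an interval of roughly 800 to 3,200. Retention here means cells present, including any effects on survival and division.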